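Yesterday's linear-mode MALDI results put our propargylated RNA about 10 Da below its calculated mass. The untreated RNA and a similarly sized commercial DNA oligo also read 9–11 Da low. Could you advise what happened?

This is almost certainly a calibration offset, since all three samples read low by the same amount. Your propargylation looks fine: the product should sit about 38 Da above the untreated RNA, and that difference survives the offset.

For reportable masses:

1. Recalibrate with oligonucleotide standards that bracket your mass, spotted beside the sample in the same matrix.
2. Acquire standards and samples with identical settings, keeping the laser just above threshold.
3. Check that the commercial DNA now matches its calculated average mass, which is the appropriate value for unresolved linear-mode peaks.

If the offset persists, reseat the plate and use internal calibrants. You may also be able to rescue yesterday's spectrum by recalibrating on any residual unmodified RNA peak.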